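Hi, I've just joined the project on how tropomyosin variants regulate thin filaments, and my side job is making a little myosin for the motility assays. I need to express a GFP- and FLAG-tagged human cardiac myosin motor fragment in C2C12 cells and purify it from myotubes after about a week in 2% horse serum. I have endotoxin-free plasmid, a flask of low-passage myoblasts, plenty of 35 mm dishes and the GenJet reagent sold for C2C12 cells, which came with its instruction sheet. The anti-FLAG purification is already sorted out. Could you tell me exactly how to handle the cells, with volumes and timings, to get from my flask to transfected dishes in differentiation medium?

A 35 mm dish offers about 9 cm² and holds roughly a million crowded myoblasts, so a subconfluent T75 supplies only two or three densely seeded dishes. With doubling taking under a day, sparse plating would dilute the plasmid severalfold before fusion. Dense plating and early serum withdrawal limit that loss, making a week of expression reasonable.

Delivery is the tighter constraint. During delivery, charged polymer binds the same membranes that must later adhere and fuse. Treating a trypsinized pellet, as the sheet may advise, also makes the cells reattach and rebuild their contacts. Will they still form myotubes? The myosin depends on that for folding.

The answer is empirical and could not be predicted from this picture. Suspension treatment with GenJet tends to give poor fusion and weak expression, and extra cells do not rescue it. The cause is unproven, but intact monolayers fare much better.

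Transfect attached cells. Seed 300,000 per dish and wait about 36 hours, until 95% confluent. Incubate 2 µg plasmid with 8 µl GenJet in 200 µl serum-free DMEM for fifteen minutes at room temperature. Exchange the growth medium for a separate 200 µl serum-free DMEM and add the complexes dropwise. After twenty minutes at 37 °C, add 2 ml warm growth medium. Rinse with PBS 3.5 hours later and add 2 ml differentiation medium with 2% horse serum, changing it daily. To catch poor fusion, inspect for long GFP-positive myotubes before purifying.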